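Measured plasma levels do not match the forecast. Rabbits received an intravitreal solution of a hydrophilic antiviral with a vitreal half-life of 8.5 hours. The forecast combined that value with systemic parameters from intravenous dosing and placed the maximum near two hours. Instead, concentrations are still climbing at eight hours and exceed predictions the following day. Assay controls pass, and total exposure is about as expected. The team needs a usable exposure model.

The likely cause is a slow stage between vitreous and circulation, which delays the peak without changing total exposure. Insert a transit amount B, with dB/dt = k1·A − k2·B, where k1·A is vitreal outflow and k2·B enters plasma. Freeze the vitreal and intravenous parameters, then fit k2 to the post-injection concentrations, starting near k1.

This delay is not universal, and published evidence is mixed. Verify it by simulating with and without B and comparing against closely spaced samples from the first hour to about 26 hours, plus a tail to 51.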